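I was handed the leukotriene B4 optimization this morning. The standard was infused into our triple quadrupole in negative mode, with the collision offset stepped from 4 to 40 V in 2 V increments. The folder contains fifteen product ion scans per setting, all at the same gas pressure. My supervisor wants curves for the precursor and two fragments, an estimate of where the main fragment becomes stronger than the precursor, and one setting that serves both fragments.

A rushed analysis that discarded everything below 18 would lose seven useful settings, possibly including the crossover I am supposed to find. That cutoff comes to mind because lipid mediator curves on a Q Exactive HF are often flat below a normalized collision energy of about 18. There I would keep one plateau point and believe the fit only above the edge.

These files come from a triple quadrupole, however, where the collision offset is set directly in volts. The Orbitrap number has no meaning on this axis. The evenly spaced ramp is suitable, and I will use all of it.

First I will extract the three ions with windows appropriate to the quadrupole's resolution. I will divide each intensity by the total for its scan, then calculate the mean and scatter at each voltage.

Next I need a smooth curve for each ion. I can try a shifted log-normal:

I(V) = s / [(V+δ)σ√(2π)] × exp(−[ln(V+δ)−μ]² / (2σ²)).

The parameters s, δ, μ and σ control height, shift, position and width. Nineteen voltages are plenty for four parameters. I will start bounded Levenberg-Marquardt fits from a grid of guesses, require positive σ and V+δ, and take the solution with the smallest Akaike information criterion.

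Then I will plot residuals against voltage, comparing them with replicate scatter and watching for runs of one sign at either end. If the curves follow the data, I can read off the crossover wherever it falls between 4 and 40 V.

Finally, I will multiply the two fragment curves and recommend the voltage where that product peaks. My report will give the instrument and gas pressure alongside the voltage, since the optimum depends on both. I see no reason to request another infusion.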